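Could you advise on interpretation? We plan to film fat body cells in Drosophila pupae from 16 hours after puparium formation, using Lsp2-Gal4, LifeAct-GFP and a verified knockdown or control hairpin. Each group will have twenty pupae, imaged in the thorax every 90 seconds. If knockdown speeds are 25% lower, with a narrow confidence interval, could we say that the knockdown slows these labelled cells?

Both your groups carry a probe on the apparatus being tested, which always makes me pause. Measurement can suppress function, much as recording pipettes can conceal neuronal connections, possibly through spilled nucleotides. To mislead you about baseline speed, though, the probe must appreciably change it. In these cells Utrophin-GFP does so, with obvious actin defects, and GMA-GFP does so without them, despite its earlier use.

You have LifeAct-GFP, in the very tissue, stage and driver combination where it does not significantly change speed. It is the recommended reporter, and your claim concerns cells expressing it. So yes, that result would support your conclusion. Go ahead, divide each track's path length by its duration, average within pupae, and report the reduction and its interval for LifeAct-GFP-expressing cells.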